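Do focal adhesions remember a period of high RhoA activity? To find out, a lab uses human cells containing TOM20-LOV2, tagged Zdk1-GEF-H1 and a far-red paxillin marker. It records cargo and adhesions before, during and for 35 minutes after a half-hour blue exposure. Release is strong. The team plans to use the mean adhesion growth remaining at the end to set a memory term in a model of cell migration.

**1. What must be established before lasting growth counts as memory?**

The stimulus must have ended. Darkness resets LOV2 quickly, but the plain anchor tends to aggregate and may leave GEF-H1 in the cytosol. Continued stimulation would then inflate the memory term, however good the release looked.

**2. Which cells should supply the estimate?**

Use only those that demonstrably took cargo back onto mitochondria. From each cell's bleach-corrected cytosolic intensities at baseline, full release and the final frame, obtain R = (F_lit − F_end)/(F_lit − F_base). Select cells with R close to 1 and restored mitochondrial labeling, then measure how long their adhesion changes persist after the cargo has returned. State the number rejected. If no cells qualify, these movies cannot supply a memory term.

**3. How should a repeat be designed if few qualify?**

Place moxBFP between TOM20 and LOV2, joined through coiled-coil linkers, and image it last. Collect at least twice the required cells, because only around half may recover from lengthy illumination even then. That expectation comes from a single cargo and cell line, so check the yield in a pilot.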